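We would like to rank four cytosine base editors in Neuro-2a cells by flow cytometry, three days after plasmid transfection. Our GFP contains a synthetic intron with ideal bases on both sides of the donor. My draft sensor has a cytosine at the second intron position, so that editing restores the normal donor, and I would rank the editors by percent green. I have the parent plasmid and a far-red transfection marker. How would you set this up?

Redesign the starting state first, because your draft will probably be green before any editor arrives. In an overexpressed reporter with ideal flanks, a lone substitution at either donor position is tolerated, leaving little room for editing to increase the count.

Keep your target cytosine and also substitute the first intron base. Those two hits should silence the sensor. Editing the second position then leaves only the first-position change, which should restore fluorescence although the donor remains noncanonical.

Try each first-position alternative, cloning its expected edited product too. Run them without editor, with your marker and the parent for comparison, and choose a pair whose off member is at background and whose on member is strong. Do not skip this, as the rule comes from a single intron in two cell lines.

For ranking, calculate percent positive with editor divided by percent positive for the cloned on member under the same gates, and report intensity in case percentages saturate. Include nickase alone. Sequence the edited sensors and test cloned bystander products, because damage to the adjacent exon could make an active editor look weak.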